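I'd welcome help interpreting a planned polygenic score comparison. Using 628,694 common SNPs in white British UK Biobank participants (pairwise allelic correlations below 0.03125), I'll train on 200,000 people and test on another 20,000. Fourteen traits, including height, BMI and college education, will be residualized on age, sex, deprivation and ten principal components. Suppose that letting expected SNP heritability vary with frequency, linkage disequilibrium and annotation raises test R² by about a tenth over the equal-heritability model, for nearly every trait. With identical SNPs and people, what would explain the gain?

Training and test participants come from one cohort, so they share any fine-scale ancestry, and a score could earn some R² by tracking it. For that to explain your gain, however, one prior would have to capture substantially more residual ancestry than the other from identical SNPs and people. You have restricted ancestry, excluded close relatives, and removed ten principal components and deprivation. What remains should be small for most traits and available to both models. It would also matter most for geographically patterned traits such as education, which fits poorly with a similar proportional gain across nearly all fourteen.

The explanation is better allocation of shrinkage. With 628,694 SNPs and 200,000 people, most effects are small relative to their sampling error, so the prior strongly influences their weights. The equal-heritability model expects every SNP to contribute the same variance. In reality, expected contributions differ with allele frequency and local linkage disequilibrium, and tend to be greater in coding, conserved and regulatory regions. A prior reflecting this preserves more signal where effects are likely and suppresses more noise elsewhere. Because these patterns are broadly shared among complex traits, the benefit recurs across them.

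Read the result as a real, moderate improvement in effect estimation, such as R² rising from 0.20 to 0.22, and report each trait's gain with a paired jackknife interval over the test participants.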